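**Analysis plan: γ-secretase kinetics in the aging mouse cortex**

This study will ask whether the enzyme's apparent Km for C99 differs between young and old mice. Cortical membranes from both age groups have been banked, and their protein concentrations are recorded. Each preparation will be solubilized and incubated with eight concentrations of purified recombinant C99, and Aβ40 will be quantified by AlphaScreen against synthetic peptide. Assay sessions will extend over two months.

Freezing one substrate batch would be conventional, but storage can distort low-substrate signals, especially beyond a week, while plateaus and standards look normal. Aggregation is suspected, although evidence comes from one laboratory.

We will therefore purify C99 for every session and use it immediately, assaying both ages together. Low-substrate reactions will be serially diluted and read against C99-matched standards. We will fit v = Vmax[S]/(Km + [S]) only where calculated Aβ times dilution factor is constant within replicate error. Sessions with no passing range will be repeated with new substrate.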